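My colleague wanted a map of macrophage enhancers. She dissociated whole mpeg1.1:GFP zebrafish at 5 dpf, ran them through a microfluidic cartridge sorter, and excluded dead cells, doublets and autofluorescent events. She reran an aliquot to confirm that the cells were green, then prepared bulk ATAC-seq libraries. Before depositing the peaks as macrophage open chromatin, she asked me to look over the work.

The peaks do not yet support that label. Rerunning the aliquot confirmed GFP, but metaphocytes, NK-like cells, dendritic-like cells and neutrophils also express *mpeg1.1* in larvae this young. They pass an autofluorescence gate on any sorter, and their open chromatin enters the library. A reproducible peak could thus be a metaphocyte enhancer.

I recommend repeating the collection with separate evidence of identity. She should cross in a red *mfap4* reporter, set gates with nontransgenic, single-color and fluorescence-minus-one controls, and take double-positive cells, ideally excluding neutrophils with a third color.

This strategy is reasoned and still needs testing in her line. She should compare double-positive, GFP-only and total GFP fractions by qPCR for *epcam* (metaphocytes), *eomesa* and *gata3* (NK-like), *flt3* (dendritic-like) and *mpx* (neutrophils). All should drop in the double positives, although dendritic-like cells may carry both reporters. In situ hybridization can then count the remaining contaminants and reveal macrophages left in the GFP-only fraction.

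The existing peaks can be deposited as accessible chromatin of mpeg1.1-positive cells.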